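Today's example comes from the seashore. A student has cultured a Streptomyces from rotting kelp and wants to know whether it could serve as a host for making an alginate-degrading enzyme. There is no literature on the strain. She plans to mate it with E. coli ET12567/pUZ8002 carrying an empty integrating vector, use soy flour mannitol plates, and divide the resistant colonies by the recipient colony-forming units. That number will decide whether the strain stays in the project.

Suppose she gets zero. What has she learned? Only that one combination of agar and donor failed. The surface on which the partners meet can make the difference between plenty of exconjugants and none, even when growth looks healthy.

So her very first experiment should be a grid. The rows are soy flour mannitol and casein starch agar, each containing 10 mM magnesium chloride. A liter of the latter takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. The columns are her current donor and S17-1. We use nonmethylating donors to evade restriction of methylated DNA, but some recipients have no such barrier, and S17-1 may then do ten times better or more.

She mates overnight at 30 °C, overlays with antibiotics, and watches for ten days or longer. Anything creamy and bald gets restreaked under selection without added magnesium or calcium, because those salts can disguise exconjugants. PCR settles their identity.

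The evidence for the agar effect is narrow and its mechanism is unexplained. Let her grid choose the winner.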